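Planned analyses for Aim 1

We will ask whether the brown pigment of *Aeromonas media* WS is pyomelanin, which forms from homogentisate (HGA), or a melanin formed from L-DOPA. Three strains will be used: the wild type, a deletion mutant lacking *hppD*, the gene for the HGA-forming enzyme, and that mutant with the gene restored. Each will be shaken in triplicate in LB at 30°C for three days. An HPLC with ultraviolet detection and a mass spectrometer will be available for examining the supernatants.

HGA will be measured at 24 h, about when colour first shows, and pigment will be measured at 72 h. Under these conditions, HGA in WS cultures reaches its maximum after about a day and is undetectable after two, while the colour keeps building until day three. A single final harvest could therefore make a pyomelanin producer test negative. Inoculation will be timed so that staff are present at 24 h, because the signal is weak half a day before or after.

The procedure will be as follows.

1. At 24 h, we will centrifuge a sample from every flask at 16,000 × g for 10 min and record the supernatant's absorbance at 400 nm. The flasks will return to the shaker.
2. We will add HGA to an extra portion of wild-type sample before preparation, to show that the procedure recovers it.
3. Each supernatant will immediately receive 100 µL of glacial acetic acid per mL, be centrifuged again, and be stored at −20°C.
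4. Thawed samples will be diluted threefold in 10 mM acetic acid and passed through a 0.45 µm filter.
5. We will inject 20 µL onto a C18 column (4.6 × 250 mm, 5 µm), elute at 1 mL/min with 90% 10 mM acetic acid and 10% methanol, and monitor 290 nm.
6. Peaks will be matched to an HGA standard and confirmed at m/z 167 in negative-ion mode. If the added HGA is not recovered, we will correct the preparation before interpreting any negative.
7. At 72 h, we will read fresh supernatant at 400 nm to measure final pigment.

L-DOPA will not decide the assignment, since *Aeromonas* cultures without pigment can also contain it. We will assign the pigment as pyomelanin if the wild type shows both early HGA and final colour, the deletion removes both, and restoring *hppD* returns both.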